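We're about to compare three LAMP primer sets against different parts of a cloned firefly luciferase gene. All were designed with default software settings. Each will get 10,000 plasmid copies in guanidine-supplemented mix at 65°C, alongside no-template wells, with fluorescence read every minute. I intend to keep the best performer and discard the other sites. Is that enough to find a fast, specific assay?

That ranking could make you discard a good site. Default settings hold the F1c and B1c stems near 20-22 nt and Tm 60-65°C, and a set that is sluggish or noisy there often does better with shorter stems. This is established for one gene under conditions like yours, but the best length is particular to each set, and some sets never benefit.

Use your comparison as a baseline. For the leading set, and any you would reject for slowness or background, make inner primer pairs with both stems reduced from the 5′ end to 18, 16, 14 and 12 nt. Hold everything else fixed. Favor stems of 12-17 nt whose individual nearest-neighbor Tm exceeds 45°C, going down to 35-40°C if the blanks still rise. Cleaner reactions sometimes cost speed, especially as you approach 10 nt.

Record 90 minutes of fluorescence from replicate positives and three or four blanks per pair, including the uncut parent. Eliminate any pair with more than minimal signal in even one blank, and choose the fastest of those left.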